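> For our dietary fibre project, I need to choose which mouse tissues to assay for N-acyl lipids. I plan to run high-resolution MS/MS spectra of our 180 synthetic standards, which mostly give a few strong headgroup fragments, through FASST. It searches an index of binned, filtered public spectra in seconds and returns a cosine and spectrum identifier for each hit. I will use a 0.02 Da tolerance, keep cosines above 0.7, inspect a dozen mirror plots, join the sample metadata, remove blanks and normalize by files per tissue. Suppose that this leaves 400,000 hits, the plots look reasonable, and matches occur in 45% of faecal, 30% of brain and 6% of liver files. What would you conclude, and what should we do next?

Taken at face value, the percentages favour faeces and brain and argue against liver. That reading depends on what a hit represents.

Background contamination and unequal file numbers are partly handled by blank removal and normalization. Chain isomers will be hard to distinguish from headgroup fragments, but confusing two isomeric N-acyl lipids would hardly change which tissue to collect. None of these is the strongest objection.

The index matters more. Its speed comes from binning and filtering, so the cosine describes a simplified spectrum. Filtering removes noise, but it can also remove the peaks showing that a spectrum belongs to something else. These standards give only a few strong fragments, often ions shared by other compounds containing the same amine or amino acid. An unrelated or mixed spectrum with a similar precursor mass could therefore score well once reduced to those peaks. Raising the cosine threshold would not restore the discarded evidence.

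The mirror plots do not settle this. If drawn from the indexed peaks, they repeat the same simplification, and even twelve original spectra cannot represent 180 compounds across three tissues. Nor should the error be expected to cancel between tissues. Faeces is chemically crowded and offers many opportunities for accidental matches, and just one makes a file positive. Dividing by file count preserves that bias.

It is therefore quite possible that false matches shape the ranking, although their share is unknown. The supported conclusion is only that candidate spectra occur more often in public faecal and brain files. The figures do not measure concentration or establish scarcity in liver.

The next step is to use the returned identifiers to retrieve the original, unfiltered spectra and recalculate each cosine against its standard, with unmatched peaks counting against the score. A random sample of a few thousand hits, stratified by tissue and headgroup, will quickly show how many survive. If nearly all do, faeces and brain can go forward. Otherwise, the full set should be rescored and the percentages rebuilt. No tissue, including liver, should be dropped before that result is in.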